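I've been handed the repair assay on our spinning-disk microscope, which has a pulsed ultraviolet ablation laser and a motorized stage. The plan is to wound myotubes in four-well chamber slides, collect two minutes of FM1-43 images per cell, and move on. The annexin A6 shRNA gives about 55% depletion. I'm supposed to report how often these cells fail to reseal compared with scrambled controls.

Nearly half the protein remains, so whichever laser I use, maybe half my traces will defy classification. I need each cell's fate. I'll use gridded chambers, photograph and number targets, return after an hour, and divide the missing by all those wounded. I'll add the shRNA about eight hours into differentiation, since annexin-poor myoblasts may not fuse. Reports from other groups are mixed, so before trusting disappearance as death, I'll check that unwounded neighbors stay and that the remaining targets are alive.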